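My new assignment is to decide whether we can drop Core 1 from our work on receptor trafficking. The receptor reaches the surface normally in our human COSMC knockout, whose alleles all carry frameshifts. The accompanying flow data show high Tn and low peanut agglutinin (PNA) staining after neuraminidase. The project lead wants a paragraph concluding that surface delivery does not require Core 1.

I should repeat the trafficking assay in a verified C1GALT1 knockout before writing that conclusion. Losing COSMC can leave some synthase working, apparently through the inefficient backup chaperone COSMC2, formerly considered a pseudogene. Our low PNA signal could therefore be real Core 1, perhaps enough for delivery.

Evidence for this backup is limited to lectin staining, so I will compare both knockouts with PNA after neuraminidase. If delivery survives loss of the synthase, I can call Core 1 dispensable here. For now, I can only say that delivery tolerates a strong reduction.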